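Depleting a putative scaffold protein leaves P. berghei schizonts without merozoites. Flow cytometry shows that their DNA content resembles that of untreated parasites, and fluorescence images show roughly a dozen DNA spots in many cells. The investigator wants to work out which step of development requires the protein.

Start with what produces each signal. Replication raises total DNA fluorescence. Segregation separates that DNA into F foci, within intact nuclear envelopes. Nuclear division then distributes the foci among N nuclei. If each nucleus holds an average of k foci, then F = kN.

Calling spots nuclei assumes that k = 1, as it does after segmentation. However, the last nuclear division accompanies segmentation. If that division alone fails, k can approach 2, so N falls by up to half while F barely changes. Sharper DNA images cannot supply k, because they show no envelopes.

N therefore needs its own estimate.

1. Once controls mature, count nuclear bodies on Giemsa thin smears.
2. Stain parallel aliquots with Hoechst 33342 for ten minutes at 37°C and count foci.
3. Bin both counts as 2–5, 6–10 and more than 10, and compare depleted with untreated parasites within each stain.

Given normal DNA content, high F with low N is consistent with segregation without final division. Giemsa may underestimate N through crowding, and this interpretation has had little validation, so test it by imaging the envelope.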